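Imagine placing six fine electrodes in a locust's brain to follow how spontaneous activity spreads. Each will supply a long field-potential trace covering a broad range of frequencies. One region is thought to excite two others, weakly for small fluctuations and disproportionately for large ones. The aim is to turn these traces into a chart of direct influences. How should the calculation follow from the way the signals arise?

The usual approach, partial directed coherence (PDC), models each sample as a weighted sum of past samples, which cannot represent a disproportionate response.

Suppose a target follows y(t) = c·x(t−1)² + noise. For zero-mean Gaussian x, the covariance of x with x² is zero, so a linear fit can miss the link. The damage goes further in a simulated five-channel network: two such links from one driver yield many false ones, despite surrogate testing. The algebra above doesn't explain those. One unconfirmed possibility is that skewed, unequally scaled channels upset the significance test. In locusts, this failure is something to check for.

Yet x still carries information about y, which suggests building the analysis on information:

1. For each target, list every channel's past values up to 5 samples back, or further if delays are longer.
2. Using nearest-neighbour estimates, repeatedly select the value that adds most information about the target's next sample, given those already chosen. Stop when the gain is negligible.
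3. For each source, calculate R = I(next sample; source's selected values | other selected values) / I(next sample; all selected values), where I is mutual information. Any nonzero R is a link.

This is partial mutual information on mixed embedding (PMIME). It nearly recovers the five-channel network, although it is slower, can admit an indirect link in linear networks, and struggles with band-limited coupling.

4. Compare its chart with PDC's, using 100 phase-shuffled surrogates at p < 0.05.
5. Since outcomes are inconsistent across labs, simulate about 100 six-channel recordings with the locust traces' length and spectra. Include two credibly strong quadratic links from one source, and run an all-linear control. Count both methods' false and missed links.
6. Keep PDC for linear links if false ones stay rare in both conditions. Otherwise, try standardised channels and iterative amplitude-adjusted surrogates, retaining them if false links become rare and true linear links persist.
7. If that fails, choose PMIME. Where it also fails, or coupling is both nonlinear and band-limited, call the chart unresolved.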